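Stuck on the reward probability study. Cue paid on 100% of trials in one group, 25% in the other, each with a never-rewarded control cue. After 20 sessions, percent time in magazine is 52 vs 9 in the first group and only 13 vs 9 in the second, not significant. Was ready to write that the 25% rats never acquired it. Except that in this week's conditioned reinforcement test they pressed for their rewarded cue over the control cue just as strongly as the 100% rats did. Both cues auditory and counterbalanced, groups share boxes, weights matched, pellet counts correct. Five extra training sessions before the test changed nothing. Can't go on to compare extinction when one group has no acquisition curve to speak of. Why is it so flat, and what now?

Your 25% rats almost certainly learned, since they work selectively for their cue. Magazine time is probably just a poor readout in that group, for these reasons, likeliest first:

1. Lean reward supports brief checking rather than waiting. Reanalyze entry rate, latency and the proportion of trials with an entry, against the control cue and pre-cue baseline. Plot each rat, since even identically trained animals favor different measures.

2. Responding is concentrated around pellet delivery. Plot one second bins through the cue and ten seconds beyond, using only unrewarded trials so that eating doesn't contribute.

3. They respond elsewhere. Uncertainty can favor cue-directed behavior, though this is less obvious with sounds. Score video for orienting, speaker approach and hovering outside the beam.

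Start with the existing event files, then film a session or two if those show nothing. Confirm any promising measure in fresh sessions, which also serve as retraining after the test. I wouldn't expect more training alone to lift the curve.

Report entries, time and latency for both groups. For a summary that accommodates different styles, z-score each within rat across all trials, pooling cues and reversing latency. Take each rat's first principal component, signed toward approach, and check it against the raw curves, since it's only roughly comparable across rats.

If both groups discriminate, compare extinction on these measures relative to each group's own starting level. Otherwise, give equal cue-alone exposure and compare conditioned reinforcement afterward, ideally against nonextinguished subgroups, because that test itself causes extinction. If you need conventional magazine curves, run the next cohort at 50%, deciding beforehand whether to match trials or pellets.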